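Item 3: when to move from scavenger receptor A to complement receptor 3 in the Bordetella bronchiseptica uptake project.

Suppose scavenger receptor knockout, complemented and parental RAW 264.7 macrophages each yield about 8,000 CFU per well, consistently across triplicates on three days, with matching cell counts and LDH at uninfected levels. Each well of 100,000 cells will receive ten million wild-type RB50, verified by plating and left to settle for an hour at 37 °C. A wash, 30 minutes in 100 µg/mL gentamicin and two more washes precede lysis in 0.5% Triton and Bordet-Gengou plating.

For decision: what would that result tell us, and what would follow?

Ten million bacteria enter the well and 8,000 are recovered, which is 0.08% of the inoculum, or about one per twelve macrophages. The meaning of that count depends on where those few survivors spent the assay.

During the first hour, an unspun bacterium sinks very slowly, so much of the inoculum never meets a cell. One that arrives may be engulfed, remain attached to the surface, or stick to plastic. The first wash removes mostly free bacteria. Those left outside then face only 30 minutes of gentamicin, which takes time to enter and kill, and may spare clumped or slowly growing organisms. An attached survivor stays through two more washes, is released by Triton, and forms a colony indistinguishable from that of an internalised bacterium. If 1% of the inoculum stuck and 8% of that survived, the entire count would be explained without any uptake.

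Other explanations are less troubling. RB50 can kill macrophages and thereby admit gentamicin, but baseline LDH and matching cell counts argue against that here. Plating verifies the dose, and agreement across three days makes random scatter an unlikely mask for a large effect. Yet extracellular carryover could be just as reproducible, and would be the same in knockout, complemented and parental wells. Equal counts therefore fit either a dispensable receptor or an assay dominated by background.

These readings separate when entry is prevented. Cytochalasin D blocks actin-dependent engulfment while leaving bacteria able to stick to cells and plastic, so the three lines should be run once through the same protocol with the drug or its vehicle.

If blocking entry removes most of the colonies, the assay measures uptake, scavenger receptor A is dispensable under these conditions, and work should move to complement receptor 3. If counts remain near 8,000, the comparison has not been shown to measure uptake, and it should be repeated with gentamicin exposure extended until blocked wells fall well below vehicle wells. The change of receptor should wait for that one control.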